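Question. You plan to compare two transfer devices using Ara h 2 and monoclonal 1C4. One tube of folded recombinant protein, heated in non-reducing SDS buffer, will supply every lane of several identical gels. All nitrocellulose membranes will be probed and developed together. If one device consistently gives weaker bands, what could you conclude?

Model answer. A selective detector is being used to judge amount, which misleads when samples contain differently recognised forms. A metal stain, for example, can miss metal in brain sections, probably because it develops only certain compounds. Similarly, 1C4 can miss non-reduced Ara h 2 from roasted peanuts while detecting the recombinant.

That error requires a difference of form between samples. Here every lane comes from one tube, holding a form that 1C4 detects without reduction. The ordinary reading therefore stands: at these settings, the device giving weaker bands leaves less detectable protein on the membrane. Keep the buffer as planned, and choose the other device for this protein.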